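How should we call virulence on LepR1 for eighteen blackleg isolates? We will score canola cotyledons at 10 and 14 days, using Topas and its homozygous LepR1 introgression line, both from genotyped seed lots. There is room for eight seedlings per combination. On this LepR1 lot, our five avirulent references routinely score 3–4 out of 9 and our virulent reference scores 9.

Mislabelled seed is the usual fear, but your lots are genotyped.

You are relying on one host background, which matters when a stock adds effects of its own. Supposedly negative hamster cells, for instance, can admit particles aimed at a human receptor, probably through their own version of it. In blackleg tests, a background that expresses LepR1 weakly can make some avirulent isolates appear virulent.

Topas, however, expresses this resistance strongly, and your references show clean separation across several isolates. Clear results on such a line need no second background.

Use the ordinary comparison. Score about 32 lesions per combination, and accept the test when the isolate exceeds about 8 on plain Topas at day 14. Call it avirulent if it scores about 2–5 on the LepR1 line, and virulent if its score there approaches that on the parent.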